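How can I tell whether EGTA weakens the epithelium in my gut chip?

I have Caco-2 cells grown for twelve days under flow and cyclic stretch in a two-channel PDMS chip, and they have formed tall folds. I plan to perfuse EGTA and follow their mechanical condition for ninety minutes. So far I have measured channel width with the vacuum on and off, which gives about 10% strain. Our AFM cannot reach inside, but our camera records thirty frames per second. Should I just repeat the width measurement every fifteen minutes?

Accepted answer:

Film how quickly the channel springs back when you vent it. Width under steady vacuum is governed by the PDMS, and may not change visibly even if every cell detaches. Yet a thick, mature epithelium can slow the return considerably, apparently by adding damping. Think of about a second with tissue and about 0.7 s without.

1. Plot steady strain against several vacuum settings. You need a straight line to use the standard linear solid model.
2. Hold your 10% stretch until the width stops changing, then release suddenly. Record at least five seconds. Your frame rate is ample, but watch for defocus as the membrane moves vertically. Take several releases per time point.
3. Turn width into strain using ε = (w − w₀)/w₀, with w₀ the resting width. Leave out any initial snap, fit ε(t) = ε_rest + A·exp(−t/τ_c), and inspect the residuals. Here τ_c is the retardation time, the appropriate constant when a pump controls load.
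4. Repeat before EGTA and every fifteen minutes afterward. Run untreated chips on the same schedule, where τ_c should hold steady.
5. Finish with roughly an hour of trypsin, verify that the membrane is bare, and measure again. Keep every tube and valve as it was. This step is essential, because the polymer and the air lines both contribute delay that you would otherwise credit to cells.
6. Plot τ_c relative to that chip's bare value. Failing junctions should bring it down toward the baseline. Trust only shifts that exceed the variation among releases and chips, and compare with junction staining in sister chips.

This has not worked equally well in every lab, so try a healthy chip before and after stripping first. If the two match, check whether the culture is immature or slow venting is hiding the difference. Also, τ_c characterizes chip and tissue together, so it won't give you the Young's modulus you might have sought by AFM.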